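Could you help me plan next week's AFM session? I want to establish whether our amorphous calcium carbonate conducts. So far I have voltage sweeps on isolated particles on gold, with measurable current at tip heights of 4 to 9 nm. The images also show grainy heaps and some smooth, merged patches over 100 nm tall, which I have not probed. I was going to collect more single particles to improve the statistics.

Spend the session finding the height above which your instrument can tell an insulator from a conductor, and then probe the smooth patches. More low particles will not settle anything, because leakage to the substrate can give reproducible current up to roughly 20 nm. Findings vary between groups, with some limits at just a few nanometres, so yours has to be measured.

Put vaterite and gold particles spanning your sample's heights on the same kind of substrate. Vacuum-dry everything overnight, and measure in dry gas with one tip type and fixed settings. For each sweep, subtract the substrate level from the tip's contact position and fit dI/dV around zero bias. Plot slope against height, and set the cutoff where vaterite has sunk to the noise but gold is still high. Interpret your carbonate only above it.

The smooth patches should clear that cutoff comfortably. Skip the heaps, where bad contacts between grains can hide conduction. If the patches conduct, that supports conduction in single particles without proving it.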